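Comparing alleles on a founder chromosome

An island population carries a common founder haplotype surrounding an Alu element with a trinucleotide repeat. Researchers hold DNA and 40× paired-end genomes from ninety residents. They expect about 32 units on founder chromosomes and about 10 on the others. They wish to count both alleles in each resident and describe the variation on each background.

An allele can fit within a short read yet rarely be spanned by one. With Alu flanks, routine callers may disagree with long-read amplicons in most carriers of longer normal alleles, though evidence across loci is thin.

Let the genomes identify founder chromosomes through SNPs. For lengths, amplify every resident's repeat from unique flanks and sequence deeply with long reads, since even tidy homozygous calls can conceal an allele. Abundant nanopore reads can still miscount systematically. Apply the same basecalling model throughout, and claim exactness only after sizing a subset independently.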